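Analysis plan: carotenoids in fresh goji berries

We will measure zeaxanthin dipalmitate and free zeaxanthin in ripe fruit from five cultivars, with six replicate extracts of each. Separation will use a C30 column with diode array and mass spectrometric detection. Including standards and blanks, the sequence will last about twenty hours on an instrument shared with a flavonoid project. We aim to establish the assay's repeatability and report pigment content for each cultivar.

The autosampler will be held at 20 °C, and the analyst will confirm this at every handover of the instrument. Conventional cooling could be our largest error. Near 10 °C, the diester can lose half its signal or more within six hours, even in solvent containing methyl tert-butyl ether (MTBE). It probably crystallizes, which neither amber vials nor antioxidants would stop.

Tissue will be extracted in 2:1 ethanol:hexane at about 80 mg/mL, well below the 150 mg/mL beyond which saturation is expected. Oxidation will be controlled with 0.1–0.2% butylated hydroxytoluene. After partitioning with water and hexane and re-extracting with hexane, we will evaporate the combined organic layers under nitrogen and keep the dry residues at −20 °C.

Immediately before analysis, the residue from each 50 mg of fruit will be dissolved in 0.3 mL of MTBE, mixed with 0.6 mL of ethanol, and filtered. Wherever the diester dominates, a tenfold dilution will also be injected to keep the detector in range.

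Because the mechanism is inferred and the rate probably depends on the extract, stability testing will precede repeatability testing. The most concentrated sample will be injected on loading and hourly for twenty hours. We will regress each compound's area on time and report drift, in percent per hour, as 100 × slope / intercept.

Falling diester alongside steady free zeaxanthin will suggest precipitation, and a parallel fall at 450 nm will count against ionization drift. We will then warm the vial to room temperature, mix, and reinject. If the signal returns, we will dilute, warm the tray further, or increase MTBE as peak shape permits.

With drift removed, our own replicates will set separate limits for trend and scatter. We will not presume 5% precision, since mass spectrometric areas may vary by around 20%, with absorbance usually tighter. Any sequence exceeding a day will need a longer stability test.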